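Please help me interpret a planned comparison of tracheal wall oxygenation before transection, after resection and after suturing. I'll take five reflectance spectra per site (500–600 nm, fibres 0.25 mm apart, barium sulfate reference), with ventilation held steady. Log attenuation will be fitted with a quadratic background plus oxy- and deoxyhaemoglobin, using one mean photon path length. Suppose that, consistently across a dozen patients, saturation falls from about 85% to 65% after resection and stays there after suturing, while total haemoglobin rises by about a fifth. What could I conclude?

Fibres 0.25 mm apart sample mainly the superficial few hundred micrometres of the wall. Saturation comes from spectral shape, as the two oxyhaemoglobin peaks merge into the single deoxyhaemoglobin band, while total haemoglobin comes from the size of that absorption. The quadratic takes up smooth scattering and brightness changes.

Using one path length is an approximation, because photons travel less far where absorption is strong. Could the extra blood therefore mimic desaturation? At this small separation, a rise of a fifth should alter the distortion only slightly, far too little to explain 20 percentage points. Path length matters more for the haemoglobin figure, which is best reported as an approximate relative change.

You could conclude that microvascular oxygenation at the sampled sites falls substantially after resection and has not recovered immediately after suturing, which causes no further drop. With ventilation steady, this points to reduced local perfusion relative to demand. The accompanying haemoglobin rise suggests venous congestion or pooling in dilated vessels, since reduced inflow alone would tend to lower blood content.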